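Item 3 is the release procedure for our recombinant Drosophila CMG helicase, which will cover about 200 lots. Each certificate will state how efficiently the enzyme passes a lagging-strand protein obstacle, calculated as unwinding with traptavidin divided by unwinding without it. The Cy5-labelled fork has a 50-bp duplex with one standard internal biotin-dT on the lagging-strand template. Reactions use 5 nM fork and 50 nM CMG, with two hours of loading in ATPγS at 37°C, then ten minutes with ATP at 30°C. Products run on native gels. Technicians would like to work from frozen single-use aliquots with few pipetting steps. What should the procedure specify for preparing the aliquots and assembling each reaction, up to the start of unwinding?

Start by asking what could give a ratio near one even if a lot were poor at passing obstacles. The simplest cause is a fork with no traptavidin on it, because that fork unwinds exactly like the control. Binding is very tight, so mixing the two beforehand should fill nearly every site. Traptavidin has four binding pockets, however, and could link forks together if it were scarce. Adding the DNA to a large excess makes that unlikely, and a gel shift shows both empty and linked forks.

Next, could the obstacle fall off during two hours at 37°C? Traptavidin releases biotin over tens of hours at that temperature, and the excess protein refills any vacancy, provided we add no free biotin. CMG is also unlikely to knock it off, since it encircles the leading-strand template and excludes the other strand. The duplex is only 50 bp long, however, and standard biotin-dT holds the protein close to it. That places a bulky tetramer within several nanometres of where a much larger helicase must assemble. Would as many forks acquire a working CMG? The gel counts only final product, so poorer loading would look just like poorer passage. Mixing beforehand secures occupancy but could therefore make a good lot look bad.

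I could not predict the penalty from these dimensions. Limited experimental evidence suggests that binding the obstacle first can roughly halve unwinding, and that adding it after CMG removes the loss. Crowding is the likely cause, though unproven. Since CMG waits in ATPγS, there is a convenient moment to add traptavidin afterwards.

Specify single-use aliquots of bare fork, and store the proteins separately. Load CMG for two hours as planned and divide the reaction. Give one portion a large excess of traptavidin and the other buffer, wait about ten minutes, then add ATP at 30°C. When qualifying the procedure, check by gel shift that this wait fills the sites.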